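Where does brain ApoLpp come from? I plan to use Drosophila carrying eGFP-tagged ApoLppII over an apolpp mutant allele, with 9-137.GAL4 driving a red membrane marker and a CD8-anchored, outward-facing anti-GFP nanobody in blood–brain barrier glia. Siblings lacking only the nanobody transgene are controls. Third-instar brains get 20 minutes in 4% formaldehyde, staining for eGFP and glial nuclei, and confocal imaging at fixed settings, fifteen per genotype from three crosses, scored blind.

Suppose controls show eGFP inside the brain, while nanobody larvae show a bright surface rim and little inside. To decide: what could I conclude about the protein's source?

The obvious reading is that tagged ApoLpp normally enters the brain from the haemolymph. The nanobody catches it at the barrier, so it builds up as a rim and the interior goes short. Protein made and retained behind the barrier should still be visible inside, particularly in and around the cells producing it.

Could the genotype keep ApoLpp out for some reason other than capture? The driver, red marker and mutant background are all present in the control siblings, whose brains contain eGFP, so none of them explains the difference. Only the burden of making the nanobody fusion is unshared. To matter, one extra membrane protein would have to nearly shut down transport in glia that already tolerate an overexpressed membrane marker. That is unlikely, and the bright rim is just what binding predicts. It also shows that tagged protein is still being made and reaching the barrier. Even if the fusion did hinder transport, an interior emptied by blocking the barrier would still point to an outside supply.

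The straightforward reading holds. Most of the detectable ApoLppII in the third-instar brain comes from the circulation and crosses the blood–brain barrier. The fat body is the likely origin, as the main producer of circulating ApoLpp, although that attribution rests on its known role rather than on this experiment.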